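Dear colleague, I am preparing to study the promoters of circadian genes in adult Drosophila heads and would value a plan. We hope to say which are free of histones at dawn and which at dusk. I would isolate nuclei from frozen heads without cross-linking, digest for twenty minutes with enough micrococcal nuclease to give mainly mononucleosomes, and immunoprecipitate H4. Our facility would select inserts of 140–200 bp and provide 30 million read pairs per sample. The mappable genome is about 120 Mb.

Include a very light digest at each time point, and have the facility keep H4-bound inserts under 140 bp for separate analysis. Such fragments mark many apparently vacant promoters in cross-linked S2 cells and budding yeast. That result cannot simply be assumed for unfixed heads, but if it carries over, your protocol would call histone-associated promoters empty.

Use enzyme amounts at least tenfold apart, and immunoprecipitate both digests.

Increase the sequencing as well. Fragments per nucleosome equals count × 170 / mappable genome size, so 30 million pairs gives you about 43. Aim well above 240 overall, or 170 million fragments, and well above 1.3 for light-digest short fragments, or roughly a million.

Verify that 140 bp sits just beneath your nucleosome peak. Then scale the short and 140–200 bp fragments independently to counts per million, so that the larger class cannot mask the smaller. Plot both around transcription starts for each digest.

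Where a light-digest short peak lies in a trough, report histone association. If deep libraries reveal none, compare dawn and dusk in your usual way.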